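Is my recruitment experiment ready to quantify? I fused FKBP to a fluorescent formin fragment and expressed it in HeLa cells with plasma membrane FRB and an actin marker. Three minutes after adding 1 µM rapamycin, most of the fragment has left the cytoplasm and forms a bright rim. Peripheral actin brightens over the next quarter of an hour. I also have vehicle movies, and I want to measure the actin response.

Yes, go ahead. When actin holds a protein in place, rapamycin may barely move it, and a latrunculin A pulse is needed to free it for capture. Your fragment forms a rim in three minutes, so it needs no such release.

For both fragment and actin, divide mean intensity in the cell's outer 1 µm by mean cytoplasmic intensity, and plot the time courses beside your vehicle controls. Check the two regions separately as well, because a dimming cytoplasm can raise the ratio without any gain at the edge.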